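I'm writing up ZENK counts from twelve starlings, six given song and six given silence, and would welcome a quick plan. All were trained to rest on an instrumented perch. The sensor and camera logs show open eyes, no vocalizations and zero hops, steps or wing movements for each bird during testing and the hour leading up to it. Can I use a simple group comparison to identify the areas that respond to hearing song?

Yes, you can. That comparison becomes misleading when song makes birds move, because movement induces ZENK around the song nuclei and can be mistaken for an auditory response. Your logs show that both groups were awake, quiet and motionless, so there is nobody to exclude or replace on those grounds. Use all twelve starlings. Calculate one mean per bird for each region, compare groups with Welch's t-test, and correct for the number of regions. Report the differences with confidence intervals, and interpret reliable increases as responses to hearing.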